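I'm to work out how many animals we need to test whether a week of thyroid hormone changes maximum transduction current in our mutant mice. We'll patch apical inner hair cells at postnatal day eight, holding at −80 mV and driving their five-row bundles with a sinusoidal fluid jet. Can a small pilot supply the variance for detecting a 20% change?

That variance is useful only if each recording reaches the maximum, and I'd be seeking it by pushing ever harder on an irregular, fragile structure. Such a thing may give way before all its parts respond. Here a gentle jet probably leaves some rows understimulated, while a strong one can split the bundle. Both read low, and extra animals won't average that away. A treatment that merely changed bundle mobility might even pass for one that changed the maximum.

So the pilot needs a different stimulus. I'll keep the sinusoid below the drive that separates rows and put a step toward the tallest row between two identical bursts, trying 100 ms at a quarter of peak drive, then increasing cautiously. A second-to-first response ratio above one, absent without the step, would suggest missed current. I'll calculate animal numbers from the largest reproducible currents in intact bundles.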